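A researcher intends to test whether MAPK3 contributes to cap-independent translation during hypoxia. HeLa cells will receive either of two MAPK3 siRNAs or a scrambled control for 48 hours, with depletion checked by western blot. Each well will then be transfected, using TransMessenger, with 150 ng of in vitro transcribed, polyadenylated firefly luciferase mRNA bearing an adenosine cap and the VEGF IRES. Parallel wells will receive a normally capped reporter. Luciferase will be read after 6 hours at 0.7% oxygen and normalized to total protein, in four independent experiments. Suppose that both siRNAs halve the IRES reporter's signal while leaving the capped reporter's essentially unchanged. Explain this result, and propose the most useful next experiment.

An adenosine cap does not recruit eIF4E, so the test reporter depends on cap-independent initiation, whereas the normally capped reporter uses the conventional route. Delivering RNA directly removes cryptic promoters and splicing as explanations. Agreement between two siRNAs makes an off-target effect unlikely, and protein normalization accounts for differences in cell number. The unchanged capped reporter argues against a general fall in RNA delivery, protein synthesis or luciferase activity.

The main remaining question is whether each transcript is translated less or fewer transcripts survive. The reporters differ at their 5′ ends, so they need not decay alike, and faster decay over six hours could halve the output. This would require MAPK3 loss to destabilize the IRES reporter selectively. That is less direct than an effect on initiation, but luminescence alone cannot separate the two.

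The most likely explanation is therefore that MAPK3 supports cap-independent translation of the VEGF IRES reporter in hypoxic cells, while being dispensable for cap-dependent translation.

The most useful next experiment is to repeat the knockdown and measure both reporter RNAs by RT-qPCR across the six hours, including their distribution on polysome gradients, since total RNA also counts transcripts trapped in transfection complexes. Faster loss of the IRES reporter would point to stability. Unchanged abundance with a shift out of polysomes, confined to the IRES reporter, would confirm that MAPK3 promotes its translation.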